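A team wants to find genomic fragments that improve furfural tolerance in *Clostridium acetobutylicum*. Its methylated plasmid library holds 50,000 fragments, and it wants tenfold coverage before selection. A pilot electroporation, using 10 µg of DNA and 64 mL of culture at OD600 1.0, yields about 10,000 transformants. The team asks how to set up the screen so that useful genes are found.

**1. Can selection begin with the pilot pool?**

It would miss most candidates. At least four fifths of the fragments never entered a cell, and enrichment cannot recover them. Reaching 500,000 transformants this way would take fifty pulses.

**2. What should the team change?**

The chief change is to collect cells in early exponential phase, at OD600 0.2–0.25, from fivefold more culture. They should wash the cells from 320 mL twice with chilled, oxygen-free sucrose-phosphate buffer, suspend them in 1.6 mL and add DMSO to 10%. Aliquots can reportedly be frozen. After pulsing, they should allow at least four hours at 37°C and plate tenfold dilutions. A thousandfold improvement is possible, which would let one cuvette cover the library.

**3. How will they know that it worked?**

Success varies among labs, so they should first test the batch with a replicating plasmid. Efficiency is colonies ÷ (µg of DNA × fraction of the whole transformation plated). They should also leave a margin, because cells that divide during recovery add colonies without adding fragments.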